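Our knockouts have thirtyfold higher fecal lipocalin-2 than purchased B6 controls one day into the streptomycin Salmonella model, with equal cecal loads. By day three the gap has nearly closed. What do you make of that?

Your knockouts seem to inflame earlier, but I wouldn't attribute that to the gene yet. My first suspect is the comparison with purchased mice, whose microbiota and history differ from your colony's. That can change both baseline inflammation and how quickly Salmonella expands after streptomycin. Equal cecal loads at day one don't exclude this, because one group could have reached the plateau hours earlier.

The next possibility is that the knockouts were already high before infection, from mild spontaneous colitis or a response to streptomycin. The third is the interesting one, that the gene restrains early invasion or the innate response to it. Luminal counts wouldn't reveal a difference in tissue invasion.

Convergence by day three fits all of these, since lipocalin-2 plateaus once colitis is severe. It also rises so steeply early on that a modest head start could give a thirtyfold gap. Rerun the day-three samples at several dilutions to make sure the ELISA wasn't simply saturated.

The quickest check is to measure lipocalin-2 in uninfected knockouts, wild-type or heterozygous mice from the same colony, and purchased B6. Look at your absolute day-one values too. With wild-type Salmonella, B6 mice should already be well above baseline, so if yours barely moved, the controls were slow.

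The deciding experiment uses littermates from heterozygous crosses, around six to eight per genotype, sex-matched and spread over several cages. Collect feces before streptomycin, just before infection, and at about 8, 12, 24 and 72 hours for lipocalin-2 and CFU. Take a separate group at day one for cecal histology and gentamicin-treated tissue counts. If the gap persists, higher tissue counts suggest weaker control of invasion, while equal counts suggest a stronger response to the same stimulus.

If littermates are months away, cohouse young females for about four weeks first, bearing in mind that microbiota transfer will be incomplete.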